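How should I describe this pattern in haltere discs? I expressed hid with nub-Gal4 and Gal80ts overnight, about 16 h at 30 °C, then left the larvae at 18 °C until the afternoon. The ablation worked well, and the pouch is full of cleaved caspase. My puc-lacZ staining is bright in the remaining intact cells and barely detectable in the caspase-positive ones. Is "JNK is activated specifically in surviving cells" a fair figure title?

Not yet, because your schedule could produce that picture even if the dying cells had activated JNK. Cells far into apoptosis lose the puc-lacZ signal, probably through the death process itself, and an overnight pulse gives many of them time to get there.

Repeat with a shorter pulse, accepting less killing. Shift larvae from 18 °C to 30 °C for 6 h, return them to 18 °C for 6 h, and dissect. Keep the recovery, since the reporter trails caspase activation by hours. Include discs fixed straight after the pulse and identically shifted discs without hid. Mark the driver domain with GFP and score it separately from caspase, as survivors may have expressed Hid too.

Those times rest on qualitative wing disc imaging, so for halteres try recoveries of 0, 6, 12 and 24 h. If caspase is on but the reporter is at baseline, wait longer. If death is still extensive and only survivors stain, shorten the pulse again. Should dying cells show reporter above control levels, drop "specifically in surviving cells" from your title.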